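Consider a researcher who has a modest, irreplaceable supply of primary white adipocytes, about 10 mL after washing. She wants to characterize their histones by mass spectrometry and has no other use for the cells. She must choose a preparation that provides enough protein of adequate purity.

**1. Which decision most affects her yield?**

She should acidify the cells whole instead of first recovering their nuclei, which may double or triple what she obtains. Nuclear preparations from adipocytes lose material, and the cleanup is largely redundant. Lipid floats away regardless, cytoplasm is minimal, and acid leaves most nonbasic proteins insoluble. Histones should still account for around two thirds of the stained protein.

**2. What does she do at the bench?**

She drains the cells, adds about one packed volume of 0.33 M sulfuric acid, and immediately applies five Dounce strokes. Ten minutes at 250 × g lets her lift off the oil. She mixes all that remains, including the sediment, and rotates it for two hours at 4°C. Following a cold, hour-long spin at 100,000 × g, she precipitates the dissolved protein with 25% trichloroacetic acid.

**3. How can she tell whether it worked?**

The method rests on little evidence and the acid volume is only a starting guess, so she should immunoblot unextracted cells alongside her product. Both lanes must represent the same number of cells, because equal protein loading would show enrichment rather than recovery. The H3 bands should be about equally strong.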